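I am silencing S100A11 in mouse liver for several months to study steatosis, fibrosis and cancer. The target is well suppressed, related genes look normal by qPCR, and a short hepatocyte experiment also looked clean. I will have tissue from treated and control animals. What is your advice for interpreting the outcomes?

Over weeks in the liver, S100A11 knockdown can pull S100A10 protein down while transcripts and short cultures still look normal. This may not happen in every model, so blot both proteins in your treated and control livers with antibodies that distinguish them.

If S100A10 has fallen, it may enlarge the fibrosis benefit and obscure an antitumor effect. Results on steatosis differ between labs, so add an S100A10-only knockdown group to learn which way yours moves. Ascribe outcomes to the treatment until S100A10 is shown to be intact or is restored.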